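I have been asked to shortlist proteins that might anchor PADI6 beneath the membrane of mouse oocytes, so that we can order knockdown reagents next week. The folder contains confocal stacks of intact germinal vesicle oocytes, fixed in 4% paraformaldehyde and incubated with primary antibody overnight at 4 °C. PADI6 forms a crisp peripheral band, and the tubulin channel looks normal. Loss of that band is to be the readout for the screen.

Ordinarily I would accept the band and start listing cortical proteins, but our staining could have created it. In paraformaldehyde-fixed whole oocytes, cytoplasmic lattice proteins such as PADI6 can develop a false ring during long incubations. I might be hunting an anchor that does not exist.

Elapsed time matters most. Even a night in plain buffer can produce the ring, and extra detergent does not remove it. Tubulin is much less affected, so that channel cannot reassure me.

Before ordering anything, I will fix fresh oocytes for 30 minutes, permeabilize for 30 minutes in 0.5% Triton X-100, and wash in blocking buffer. Primary and secondary antibodies will each get one hour at room temperature that same day, with washes after each.

Labs disagree about this effect, so I will also leave some fixed cells in buffer overnight before identical staining. On unsaturated equatorial images, I will divide mean cortical by mean interior intensity, omitting the nucleus. If the ratio starts near one and climbs with waiting, the screen's readout is an artifact. I will draw up the shortlist only if enrichment survives prompt staining and also appears in sections.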